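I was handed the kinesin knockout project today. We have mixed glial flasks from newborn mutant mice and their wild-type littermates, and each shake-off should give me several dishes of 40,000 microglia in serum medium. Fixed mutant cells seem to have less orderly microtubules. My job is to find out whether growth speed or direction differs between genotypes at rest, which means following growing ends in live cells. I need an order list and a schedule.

Neonatal mouse microglia in serum are readily transduced by AAV-DJ, and even single-stranded vectors express within two days. That settles most of my plan. Going by the cells' reputation, I would have paid for mRNA or an evolved capsid, and allowed a week for AAV. I can order a standard DJ prep with CBh and a plus-tip peptide joined to eGFP.

I'll plate Monday on collagen IV-coated glass, in DMEM with 10% FBS and 10 ng/mL CSF-1. On Tuesday I'll add 5 × 10^4 genomes per cell, making 2 × 10^9 per dish, or 2 µL if the titer is 10^12 per mL. Thursday is for movies. I want the dim, even signal this should give, so I mustn't chase brightness.

What could mislead me? Other groups have had uneven success, and the mutation might affect uptake. I'll pilot both genotypes at a third of the dose, the full dose and triple, counting positive cells and checking comets. I don't expect inflammatory genes to rise, but I'll test Ptgs2, Il1b and Nos2 against no-virus and LPS dishes before calling these cells resting.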